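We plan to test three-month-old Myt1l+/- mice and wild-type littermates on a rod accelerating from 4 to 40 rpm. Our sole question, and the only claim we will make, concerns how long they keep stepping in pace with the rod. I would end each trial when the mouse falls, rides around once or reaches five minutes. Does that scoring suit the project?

Your claim covers only how long the mice keep pace, and that period is over once they fall or ride a full turn. Stopping there causes trouble when the question includes staying on afterward, which is where young adult Myt1l+/- mice on C57BL/6N fall behind their littermates. Whatever produces that later difference, it lies outside your question.

Keep your stopping rule. Compare the genotypes using each mouse's times, give the difference with its confidence interval, and report the outcome as time keeping pace.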